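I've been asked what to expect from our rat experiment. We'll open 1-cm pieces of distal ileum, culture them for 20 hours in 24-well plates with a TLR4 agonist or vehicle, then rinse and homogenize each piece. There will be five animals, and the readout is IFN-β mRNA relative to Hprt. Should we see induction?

I notice that we'll describe everything we cultured using only what we can pick up afterwards. If the property that decides recovery also tracks the thing measured, the sample gives a slanted picture. Catching a sugar-coated protein with a shape-sensitive antibody does this: the catch looks more fully coated than the whole population, possibly because molecules lacking sugars fold badly and escape.

Our catch is whatever stays joined to the gut wall. Mouse ileum drops villi into the medium overnight, and they can hold the only detectable response. For rat that's just a suspicion, but I'd be prepared for weak or absent induction even if the agonist works. Hprt wouldn't alert me, since the wall expresses it.

So I'll pilot a second RNA sample from each well. I'll pool medium and rinses, start with 500 × g for five minutes at 4 °C, check a little pellet for villi, and promptly lyse the rest. Induction there beside a flat wall would confirm the suspicion. Because mouse villi can respond more strongly when their segment bears a Peyer's patch, I'll pair pieces by patch status within each rat.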